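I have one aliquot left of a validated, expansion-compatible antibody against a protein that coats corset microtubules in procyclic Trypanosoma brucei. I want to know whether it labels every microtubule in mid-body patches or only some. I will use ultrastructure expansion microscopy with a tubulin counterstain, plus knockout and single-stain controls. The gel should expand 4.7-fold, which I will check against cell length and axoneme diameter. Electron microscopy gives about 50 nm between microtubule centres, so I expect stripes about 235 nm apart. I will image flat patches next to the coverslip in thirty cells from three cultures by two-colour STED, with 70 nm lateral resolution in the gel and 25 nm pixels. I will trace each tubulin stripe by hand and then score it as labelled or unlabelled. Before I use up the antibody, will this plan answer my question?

Whether you can score neighbours separately depends on their width as well as their spacing. A microtubule is about 25 nm across, which becomes roughly 120 nm in your gel. In this method the antibodies are applied after expansion, so their size is not multiplied by 4.7, and they add perhaps 20 nm on each side. Blurring that with 70 nm resolution gives stripes somewhere around 170 to 180 nm wide, with centres 235 nm apart. You should see dips between them, and nine pixels per interval is ample sampling.

The protein coat may make its stripes somewhat broader than the tubulin ones. Even so, a labelled microtubule should contribute little signal at its neighbour's centre, so an unlabelled neighbour would appear as a missing peak. Uneven expansion could narrow the margin, but you are checking both cell length and axoneme diameter, and the tubulin spacing will show directly how the corset itself expanded.

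Could other microtubules be superimposed on the ones you trace? That would be troublesome at the cell edges, where the array curves away, or at the tapering ends. Flat mid-body patches avoid those regions, and the opposite face of the expanded cell should generally lie micrometres away, outside the focal plane. Working next to the coverslip also limits the aberrations that degrade STED at depth.

False labelling is covered by the knockout, and leakage from the tubulin channel by the single stains. Patchy antibody binding could leave short gaps, but following each stripe along its length separates those from a consistently bare microtubule. Because you trace in the tubulin channel, unlabelled microtubules will be counted too, and thirty cells from three cultures will show whether the pattern recurs.

Yes, I think this plan is very likely to answer your question, and I would use the aliquot. Simply image your planned tubulin-only control first, so that you see separate stripes in your own gel before committing the antibody, and then carry on as designed.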